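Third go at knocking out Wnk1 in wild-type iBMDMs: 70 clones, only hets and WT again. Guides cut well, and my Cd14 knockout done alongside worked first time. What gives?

Your nulls are probably dying by pyroptosis. WNK1 limits the chloride and potassium loss that activates the NLRP3 inflammasome, and one copy is enough, so hets survive. Seventy clones without a null, despite good cutting and a successful Cd14 control, argues against a fourth identical attempt.

If you don't need the inflammasome, edit iBMDMs lacking NLRP3, ASC or caspase-1. Screen 30 to 40 clones for several nulls, with controls from the same parent.

If you need it, expand Wnk1-floxed CreERT2 iBMDMs, give 4-hydroxytamoxifen for 48 hours and assay promptly, or use primary floxed LysM-Cre macrophages. Without mice, add a doxycycline-inducible, guide-resistant cDNA, knock out and clone on doxycycline, then withdraw it. PiggyBac suits the large insert.

Pyroptosis isn't proven, so follow frameshifts in fresh pools with ICE or TIDE at days 2, 5, 10 and 14:

1. If they fade in wild-type but not inflammasome-deficient cells, that implicates the inflammasome.
2. If they stay high, nulls may only fail as single cells. Conditioned medium at 30 to 50% and keeping late colonies may help, but won't prevent pyroptosis.
3. If they are scarce from the start, your guides may favour in-frame repair. Switch guides, targeting an early kinase domain exon.

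Recheck a few hets by sequencing and western blot too. A frameshift paired with a small in-frame change can pass for a simple het, and finding that repeatedly would support selection for working protein.

The quickest route to data is assaying the bulk pool three to five days after editing, once protein has dropped, with a viability readout alongside. Cross-check with WNK463, remembering that it inhibits all four WNKs. If that window is too narrow, a dTAG degron gives depletion within hours.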